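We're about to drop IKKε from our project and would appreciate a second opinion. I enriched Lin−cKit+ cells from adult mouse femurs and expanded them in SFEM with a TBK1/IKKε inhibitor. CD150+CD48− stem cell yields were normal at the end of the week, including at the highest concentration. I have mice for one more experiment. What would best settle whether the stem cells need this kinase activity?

Spend those mice on repeating the treatment in polyvinyl alcohol (PVA) medium. These kinases contribute to interferon signaling, and albumin-containing SFEM drives differentiation and inflammatory cytokine release that may conceal a need for it. Even your top dose could miss the effect.

Prepare F-12 containing 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Give each marrow sample vehicle and a dose series in both this medium and SFEM. Include a second inhibitor, plus a control that impairs growth in both. Check that PVA actually lowers supernatant cytokines and lineage-positive cells.

Take absolute stem cell counts on days 3 and 7, and let R be treated divided by vehicle. If log(R in PVA) − log(R in SFEM) is reliably negative across mice, SFEM was understating the effect.

Masking isn't established for these kinases, and a difference could also reflect albumin binding your compound, so measure target engagement in each medium. If the target is blocked and PVA yields stay normal, dropping it from your culture project is reasonable.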